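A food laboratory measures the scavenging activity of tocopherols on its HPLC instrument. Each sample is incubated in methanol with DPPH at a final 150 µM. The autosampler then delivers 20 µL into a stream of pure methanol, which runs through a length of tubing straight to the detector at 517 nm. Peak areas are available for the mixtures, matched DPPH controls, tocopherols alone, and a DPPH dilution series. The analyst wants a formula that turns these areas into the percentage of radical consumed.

A hurried analysis might correct these areas for radical lost during chromatography, and so understate the activity. Following the signal from vial to detector shows why no correction belongs here.

1. Let C be the radical concentration in the control, and let x be the concentration consumed by the antioxidant. The desired inhibition is 100 × x/C.

2. At fixed flow and injection volume, and within the linear range, area is proportional to the radical reaching the detector. Call the response factor k. If a fixed concentration L disappears on the way, the control area is k(C − L) and the sample area is k(C − x − L).

3. Divide the difference between these areas by the control area. The apparent inhibition is 100 × x/(C − L), which exceeds the true value by the factor C/(C − L).

4. Decide whether anything produces L. On a reversed-phase column with a water-rich gradient, the separation converts radical to DPPH-H, and the loss can exceed the whole of a 150 µM sample. In that setting, C must be raised until the ratio of radical to DPPH-H levels off. This instrument carries the sample through plain tubing in methanol. With neither a column nor an aqueous gradient, that source of loss is absent, and the factor becomes one.

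5. Confirm from the existing dilution series that the areas lie within the linear range, as for any absorbance assay. Subtract any signal from tocopherol alone, since all components reach the detector together.

6. Set L to zero in the expressions above. The response factor cancels, leaving inhibition = 100 × (control area − sample area)/control area.

The analyst can therefore keep 150 µM DPPH and apply the ordinary formula to the data already collected, pairing each sample with a control incubated for the same time.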